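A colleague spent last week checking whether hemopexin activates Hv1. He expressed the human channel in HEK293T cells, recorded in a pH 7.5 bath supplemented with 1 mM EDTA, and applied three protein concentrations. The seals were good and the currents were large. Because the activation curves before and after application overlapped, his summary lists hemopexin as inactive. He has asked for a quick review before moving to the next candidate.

The recordings cannot support that verdict, because EDTA was present throughout. External EDTA or EGTA makes Hv1 open at voltages some 40 mV more negative in this cell line. An activator that favors the same activated sensor may then have no visible effect. Overlapping curves could arise whether hemopexin is active or not.

The essential correction is to repeat the work without chelator or added divalent ions. The outside solution should contain 100 mM HEPES, 100 mM NaCl and 10 mM glucose (pH 7.5), and the inside solution 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose (pH 6.5). He should reserve 1 mM chelator for a side aliquot and compare four pH-matched conditions: no addition, hemopexin, chelator and both. Albumin at 500 µM in the plain solution will show whether the cells can respond.

For each condition, he should hold at −60 mV and give 1.5 s pulses up to +60 mV at 10 s intervals. The reversal potential, Vrev, yields conductance as G = I/(V − Vrev). Fitting G = Gmax/[1 + exp(−zF(V − V½)/RT)] then gives the half-activation voltage, V½. If albumin moves it and hemopexin does not, he can report no activation at those concentrations.

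A shift seen only without chelator would need more work, since it fits both metal removal and saturated gating. He should first ask whether it survives in H140A, a channel with low zinc affinity. He should then see whether S3–S4 loop mutations, or a loop from an insensitive homolog, alter it, remembering that H193 substitutions also disturb zinc coordination. Last, FRET or single-molecule colocalization should test association, with a mass-matched unrelated protein for comparison.

Why chelators move gating is not settled, and the masking varies. His next candidate will need its own four conditions.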